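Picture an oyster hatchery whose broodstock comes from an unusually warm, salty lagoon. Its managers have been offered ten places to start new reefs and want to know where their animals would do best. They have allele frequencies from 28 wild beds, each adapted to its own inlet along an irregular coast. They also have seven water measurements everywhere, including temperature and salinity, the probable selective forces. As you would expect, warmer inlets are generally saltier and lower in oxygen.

Most of us would put all seven measurements into one latent factor mixed model, but 28 beds give it too little information to decide which correlated measurement deserves the credit. The coefficients wobble, and you can end up predicting establishment worse than if you had ignored the genetics and measured environmental distance.

So give each measurement its own model. Standardize first, using one scale for beds and candidate reefs, and pick the number of latent factors from a genetic PCA. Each fit returns an effect for every one of your L SNPs. Line up those seven columns and call the matrix B. Now multiply B by d, the environmental difference between lagoon and candidate, square the entries and average them. That is the geometric offset, dᵀBᵀBd/L, and you want it low.

Aren't we double-counting? Yes, and here that can cost less than the wobble. But the support is simulated, and it assumes you measured the real drivers. Remove each bed in turn, and distrust any reef whose rank jumps around.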